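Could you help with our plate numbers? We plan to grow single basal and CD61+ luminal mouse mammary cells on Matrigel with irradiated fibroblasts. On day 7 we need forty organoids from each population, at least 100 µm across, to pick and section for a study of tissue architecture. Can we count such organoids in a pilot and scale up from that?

Your count uses a size threshold, and thresholds drop real cases that happen to be small. That misleads when the survivors are taken to represent everything. In these cultures, inspection misses about half the productive luminal wells, so a comparison of progenitor frequencies would require replating every well and separating frequency from clone output.

Those hidden clones will probably be in your plates too. However, you need structures of at least 100 µm to section, and an invisible clone cannot supply one. Finding it would not change your order.

Go ahead with the pilot count. For each population, divide forty by the fraction of wells with a qualifying organoid, add a margin for variation between mice and losses during embedding, and round up to whole plates.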